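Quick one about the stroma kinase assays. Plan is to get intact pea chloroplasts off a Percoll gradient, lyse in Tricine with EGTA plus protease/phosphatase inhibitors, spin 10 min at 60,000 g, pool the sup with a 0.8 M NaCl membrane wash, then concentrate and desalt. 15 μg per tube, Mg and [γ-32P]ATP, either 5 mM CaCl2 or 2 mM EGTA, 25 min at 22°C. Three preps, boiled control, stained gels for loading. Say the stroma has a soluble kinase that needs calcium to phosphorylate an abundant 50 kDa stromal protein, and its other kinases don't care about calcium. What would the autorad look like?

The first thing to consider is whether calcium really differs between the tubes. EGTA from the lysis buffer could chelate it, and phosphatase inhibitors such as fluoride could precipitate it, but carryover would have to reach millimolar levels to neutralize 5 mM CaCl2. After desalting, it should be far below that. Desalting also removes the NaCl and the endogenous ATP that would dilute your label. In the other tube, 2 mM EGTA will hold trace calcium very low while leaving most of the magnesium available. A soluble kinase and its substrate will stay in the supernatant during that short spin, so both should reach the assay.

The other concern is the Rubisco large subunit, which dominates stromal gels at roughly 50–55 kDa. If it is a separate protein from your substrate and is labelled by calcium-independent kinases, it could put background under your band. To hide the effect, that labelling would have to greatly exceed the calcium-dependent signal. Sheer protein mass doesn't produce an autorad signal, though, and an abundant substrate given 25 minutes with an active kinase should label well. Some reduced contrast or a broadened band is more likely than complete masking.

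I would therefore expect a clear radioactive band at about 50 kDa in the calcium lanes that is faint or absent with EGTA, in all three preps. Other labelled bands should look about the same in both conditions, the boiled control should be essentially blank, and the stained gels should show an equally heavy 50 kDa region in each lane. Take a short exposure as well, so that saturation doesn't flatten the difference. That pattern would show calcium-dependent phosphorylation of a protein of that size, although identifying it would require further separation or phosphopeptide analysis, given how much Rubisco runs nearby.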